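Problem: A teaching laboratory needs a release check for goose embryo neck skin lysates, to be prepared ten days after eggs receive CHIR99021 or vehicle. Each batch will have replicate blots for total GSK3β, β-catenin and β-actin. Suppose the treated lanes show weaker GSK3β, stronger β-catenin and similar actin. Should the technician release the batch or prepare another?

Explanation: CHIR99021 lowers total GSK3β signal in this tissue four to twelve days after dosing, by an unknown mechanism. Demanding equal bands rejects good material. The signal later recovers or overshoots, so a decrease shouldn't be mandatory either.

Action: Divide each protein's signal by β-actin, never by GSK3β, and check actin against a total-protein stain. Try elevated β-catenin as the release test, comparing it with the range of the vehicle replicates. If it stands clearly above them and loading is comparable, release the batch.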